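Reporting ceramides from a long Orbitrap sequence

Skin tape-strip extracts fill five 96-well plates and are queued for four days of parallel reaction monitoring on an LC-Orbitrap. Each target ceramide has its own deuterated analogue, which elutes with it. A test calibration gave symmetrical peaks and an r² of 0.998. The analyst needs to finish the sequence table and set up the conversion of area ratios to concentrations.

Give every plate a full calibration series. The analyte/standard ratio can drift over days despite an exact deuterated match, particularly for sphingolipids, and r² cannot reveal this. If the slope climbs 15%, the opening curve overstates results by about 15%.

Fit each series separately as ratio = a + b × concentration, weighted 1/concentration. With analyte-free calibrator matrix, report (ratio − a)/b from the acceptable curve injected closest in time. Merging curves preserves the trend. Drift is not inevitable, so plot slopes and interspersed pooled controls against time. Corrected controls should lie flat.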